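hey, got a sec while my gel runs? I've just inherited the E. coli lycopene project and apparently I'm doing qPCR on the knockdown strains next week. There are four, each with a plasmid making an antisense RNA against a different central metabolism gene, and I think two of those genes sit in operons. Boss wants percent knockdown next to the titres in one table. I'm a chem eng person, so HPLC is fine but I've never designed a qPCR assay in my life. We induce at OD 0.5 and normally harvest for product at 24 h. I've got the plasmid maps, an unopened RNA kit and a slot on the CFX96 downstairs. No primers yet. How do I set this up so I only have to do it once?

Use two-step SYBR RT-qPCR, and order primers today so you can test them first.

1. Find the antisense region on your maps and put one primer well inside it and one beyond it in the gene. With both inside, you'll measure the antisense too, while a downstream pair can miss knockdown if that end of the mRNA survives. It may not survive in E. coli, so check with a downstream pair and report it separately. In Primer-BLAST, ask for 80 to 200 bp products and a 60 °C Tm, and order two boundary pairs per target.
2. Check the operons in EcoCyc and add primers for neighbours, which may drop too. Include two references, such as cysG and idnT.
3. Grow three cultures per strain, plus an identically induced empty-vector control.
4. Sample into RNAprotect one to two hours after induction, since mRNA at 24 h mostly reflects stationary phase. Freeze spare pellets, and take titres from the same flasks.
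5. Extract, treat with DNase and reverse transcribe 500 ng with random hexamers. Order those reagents and SYBR mix now.
6. Test primers on a five-point dilution series, looking for 90 to 110% efficiency and one melt peak.
7. Run tenfold-diluted cDNA in duplicate, with water and no-reverse-transcriptase controls, which should be blank or at least five cycles later.

The CFX software calculates normalised expression relative to your control, and 0.25 means 75% knockdown. Label that column "mRNA reduction at target site", because antisense can block translation without lowering mRNA. If a titre shifts but its transcript doesn't, check enzyme activity.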